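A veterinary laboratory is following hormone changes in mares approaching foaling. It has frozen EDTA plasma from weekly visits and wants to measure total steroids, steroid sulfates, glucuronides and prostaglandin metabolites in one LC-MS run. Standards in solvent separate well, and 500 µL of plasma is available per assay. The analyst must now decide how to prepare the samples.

**1. What should happen before the proteins are removed, and why?**

They should be digested briefly with proteinase K. Direct precipitation can drag bound hormones into the pellet, and digestion probably releases them first. Phosphoric acid seems an easier way to break binding, but it can reduce recovery.

**2. How is each sample processed?**

Equilibrate the plasma with internal standards. Add 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C. Add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C. Mix 750 µL of supernatant with 450 µL of water, giving 25% methanol. Load onto conditioned HLB sorbent, wash with water and then 5% acetonitrile, and elute with acetonitrile.

**3. How can the analyst tell whether it helps in horses?**

The evidence is narrow, so she should compare native hormone yields from digested and undigested mare plasma, alongside an enzyme blank. She should use raw peak areas, since internal standard ratios hide losses.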